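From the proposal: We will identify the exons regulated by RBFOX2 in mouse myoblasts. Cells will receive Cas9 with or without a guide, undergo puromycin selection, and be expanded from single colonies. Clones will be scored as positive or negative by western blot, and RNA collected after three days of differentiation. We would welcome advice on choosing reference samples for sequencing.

Review: Every candidate reference here has been through nearly as much as the knockout. When preparing a baseline moves it in the direction of the treatment, the difference between them shrinks. Geochemists meet this when they subtract fresh crushed rock from weathered rock: crushing probably creates extractable material itself, so the products of weathering are undercounted.

Your equivalent of crushing is selection and cloning. If the guide-free clones emerge with little RBFOX2, you will compare a partial loss with a complete one, and may list real targets as unregulated.

Cas9-selected controls can retain a band while expressing far less protein than their parents. The evidence comes from one virus-infected line, so in myoblasts this is only a suspicion, but it is cheap to settle. Please differentiate parental cells and several control clones together, and quantify RBFOX2 on one blot against serial dilutions of parental lysate, with loading and differentiation markers. Choose clones near the parental level, and sequence the parental cells alongside them.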